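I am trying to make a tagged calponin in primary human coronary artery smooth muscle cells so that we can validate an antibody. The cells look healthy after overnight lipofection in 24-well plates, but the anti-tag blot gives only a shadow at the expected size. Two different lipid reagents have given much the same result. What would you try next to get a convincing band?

Changing lipids addresses only delivery. These cells also appear to detect incoming DNA and suppress its expression through TBK1 and IKKε, so inhibit those kinases. Seed 15,000 cells/cm² in complete medium. The next day, add MRT67307 to 5 µM immediately before complexes carrying just 100–200 ng DNA per well. Smooth muscle cells tolerate complexes overnight. **Keep the inhibitor present until 24 hours**, replacing it at any medium change, then wash it out and blot at 48 hours. Gains may vary by donor, so include lower doses and a drug-free transfection.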